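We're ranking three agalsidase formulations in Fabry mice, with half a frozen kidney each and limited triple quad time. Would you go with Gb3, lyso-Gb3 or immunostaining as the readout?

I'd use Gb3 by LC-MS/MS. It measures the stored substrate directly and is abundant in Fabry kidney. Rank on the non-hydroxylated isoforms, because mouse kidney also holds mono- and di-hydroxylated Gb3 that barely responds to agalsidase and compresses differences in the total.

Homogenize each entire half, since cortex and medulla differ. Extract about 5 mg tissue equivalent with C17:0 Gb3 internal standard. Use fixed transitions for all three classes (16 Da per extra hydroxyl), report each sum and the total per mg protein, and check that the hydroxylated classes stay near vehicle levels. Run one randomized batch with vehicle and wild-type controls. At ten minutes per injection, 60 injections fit overnight.

- Lyso-Gb3 is a useful tiebreaker, but it is far less abundant and usually needs its own preparation, so freeze spare homogenate.
- Immunostaining is better for showing which cells retain storage, but too semiquantitative for close rankings. If you want it, reserve a slice before homogenizing.

Compare within one sex, because males store much more kidney Gb3.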